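Dark spots can appear on a blot of Pichia yeast colonies even when the inducer for their secreted protein is omitted. Low-level production probably piles up on the membrane until a sensitive stain reads it as maximal. Given time, a nearly closed switch can have a large effect.

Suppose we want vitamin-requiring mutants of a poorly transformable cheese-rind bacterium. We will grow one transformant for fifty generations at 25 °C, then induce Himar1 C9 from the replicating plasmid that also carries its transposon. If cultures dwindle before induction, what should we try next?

Withholding inducer may be just as incomplete a brake here, with consequences that gather over time.

| Feature | Blot | Library |
|---|---|---|
| Suspected leak | Secreted protein | Transposase |
| Magnifier | Hours of capture | Generations of donor and cell loss |
| Mistaken verdict | Induction is irrelevant | The host is unusable |

In this untested host, check the suspicion by passaging the donor strain under selection beside empty-vector, transposon-only and transposase-only controls. If transposition is responsible, only the complete donor should decline.

Unlike the blot, this problem cannot be fixed at the readout. Step down to the strongest enzyme that the bacterium can sustain, beginning with E137K controlled by both a promoter and a riboswitch, an arrangement that works in Chlamydia. Require fifty stable generations, then confirm new chromosomal insertions after induction.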